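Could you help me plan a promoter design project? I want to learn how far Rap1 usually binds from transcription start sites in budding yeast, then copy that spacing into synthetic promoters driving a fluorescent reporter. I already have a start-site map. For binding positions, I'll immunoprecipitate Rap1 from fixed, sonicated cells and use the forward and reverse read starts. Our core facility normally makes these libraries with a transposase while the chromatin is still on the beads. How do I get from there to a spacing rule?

First, ask the core to ligate adapters to the sonicated ends instead of tagmenting on the beads. Every distance in your rule will depend on a position inferred from the two strands. Ligation leaves forward 5′ ends to the left of a site and reverse ends to its right. On-bead Tn5 scatters many onto the opposite side, so end resolution suffers. That is established mainly for Ume6, with Abf1 and Reb1 appearing alike, and you should anticipate it for Rap1. How far it would move your coordinates is not settled, but I wouldn't give up strand separation in a project about distances.

With that agreed, proceed in this order:

1. Shear chromatin from replicate crosslinked cultures to 100–500 bp and pull down Rap1.
2. Have the core build standard ligation-based ChIP-seq libraries, then sequence and align them.
3. Choose strong Rap1 motifs with no other site nearby, and plot the 5′ ends of each strand around them. Look for a forward peak on the left and a reverse peak on the right in a 200 bp window. Repeat at 2 kb to reveal any broad shoulders.
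4. Halve the distance between those peaks, shift each strand inward by that amount and record the summits.
5. Keep the sites that reproduce. Set aside promoters with closely clustered sites, where one summit may represent several binding events.
6. Calculate the distance from each summit to its start site, allowing for the direction of transcription. Choose a few reporter spacings that span the center of this distribution.

The resulting rule will describe a range of distances. If you want to distinguish spacings only a few bases apart, you need ChIP-exo 5.0, which ligates its first adapter before exonuclease trimming and gives near-base resolution with little shouldering. For a first set of reporters, book the ligation libraries and design from their summits.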